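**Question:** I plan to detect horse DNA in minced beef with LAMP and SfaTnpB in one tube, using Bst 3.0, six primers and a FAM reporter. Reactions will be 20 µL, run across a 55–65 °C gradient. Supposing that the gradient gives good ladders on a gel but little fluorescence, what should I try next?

**Best answer:** You have a producer and a detector sharing a temperature chosen for the producer. When each activated detector generates many signals, it needs very little product, so conditions that sacrifice yield to keep it working can win.

Here Bst makes the product and SfaTnpB detects it. Above about 54 °C, expect ladders without signal, possibly through heat damage or inhibition by surplus amplicon. You could easily blame a good guide.

Go cooler. The optimum can lie below both LAMP's usual range and the 55 °C that SfaTnpB tolerates alone, because detection needs less DNA than a gel shows. Run the complete mix from 42 to 54 °C in 2 °C steps with about 1,000 copies, scoring fluorescence above no-template controls. If primers or polymerase suppress cleavage of ready-made amplicon, dilute them, then retest the cooler temperatures down to a few copies per microlitre. Expect to settle near 48 °C for 40 minutes.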